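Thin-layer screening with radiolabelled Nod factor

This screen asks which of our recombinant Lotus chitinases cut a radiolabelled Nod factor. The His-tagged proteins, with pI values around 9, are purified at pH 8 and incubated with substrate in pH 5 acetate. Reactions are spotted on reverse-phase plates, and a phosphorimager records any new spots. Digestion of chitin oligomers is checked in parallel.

An unchanged Nod factor spot can come from a capable enzyme that was unsuitably prepared or assayed, even when chitin controls pass. Before scoring a lane negative, do the following.

1. Purify again at pH 7.5, further from the pI.
2. Promptly add an equal volume of glycerol and adjust to pH 7.0, to help stabilise the eluate.
3. Dilute fresh enzyme strongly into pH 7.0 phosphate reactions, which lowers imidazole without dialysis.
4. If spots remain unchanged, run pH 5, 6 and 7 together, because support for this recipe is limited to one enzyme.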